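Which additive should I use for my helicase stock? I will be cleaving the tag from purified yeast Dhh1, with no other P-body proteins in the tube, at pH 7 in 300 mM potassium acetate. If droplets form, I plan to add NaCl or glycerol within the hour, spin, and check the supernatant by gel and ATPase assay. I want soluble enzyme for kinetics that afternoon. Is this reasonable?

Yes, that is reasonable. Salt and glycerol become a poor bet with yeast Edc3 or Pat1, whose condensates resist them at the levels screened. For those you would titrate arginine, and do so early, since it is more potent after an hour than after a day. Your tube contains only Dhh1, and Dhh1 condensates give way to either NaCl or glycerol. Arginine works on them too, but you have no need to introduce it.

Do expect droplets, because Dhh1 condenses in your buffer even at submicromolar concentrations. Add increasing amounts of your preferred additive to a few small aliquots, keeping the pH and protein concentration the same, and look at them under the microscope. Then do the spin, gel and ATPase assay you describe, which will tell you whether the cleared sample holds soluble, working enzyme. Give some never-condensed Dhh1 the same additive, so that a direct effect on the ATPase rate isn't read as lost protein.

Go ahead with NaCl or glycerol at a concentration that returns active Dhh1, and run your kinetics that afternoon.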